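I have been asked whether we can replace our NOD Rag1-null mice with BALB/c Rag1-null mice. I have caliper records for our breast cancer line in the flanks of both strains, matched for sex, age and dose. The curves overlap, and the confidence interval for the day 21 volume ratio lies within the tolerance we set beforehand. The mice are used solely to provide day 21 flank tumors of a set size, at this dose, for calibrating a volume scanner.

Curves like these arise from the host and the implantation site acting together, so strains that match at one site can differ at another. I would need fat pad groups if we meant to work there or to claim that background matters little in general. But our only use is flank tumor size, at the very dose and time already measured. The ordinary comparison answers that question. I will report the ratio with its interval and approve the switch, stating that it covers this line, site, dose and day.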